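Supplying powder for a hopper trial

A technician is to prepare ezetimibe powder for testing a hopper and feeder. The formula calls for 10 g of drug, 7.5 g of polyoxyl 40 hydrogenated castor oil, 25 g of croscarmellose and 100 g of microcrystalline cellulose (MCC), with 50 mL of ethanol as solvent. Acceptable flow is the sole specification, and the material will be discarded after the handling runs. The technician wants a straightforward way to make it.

Most people would wet all the solids with the drug solution and dry them together, and here that is a sound choice.

The order of addition matters when such a powder must release its drug quickly. With ezetimibe, surfactant and croscarmellose, including MCC during drying gives half the early release obtained by adding it later. That ranking varies between laboratories studying different drugs, so anyone who needs fast release should check both routes against a dry blend.

This batch, however, only has to pass through a feeder. It contains ten parts MCC to one of drug, and at that level either route gives a Carr's index of about 20% or below, which indicates acceptable flow. Proceed as follows.

1. Dissolve the drug and surfactant in the 50 mL of ethanol, so that they can be spread evenly.
2. Combine the 25 g of croscarmellose with the full 100 g of MCC. The quantity of MCC is the thing to protect, since it is there to provide flow.
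3. Add the solution gradually and mix until the mass is uniformly damp.
4. Spread it thinly and dry at 40 °C for 24 hours in an oven suitable for ethanol vapour. Confirm that it is dry, because damp powder tends to stick.
5. Sieve to 0.297–0.850 mm to remove lumps and fines.
6. Pour a weighed sample into a graduated cylinder and record its volume, then tap until the volume stops falling. Divide the mass by each volume to obtain the bulk and tapped densities.
7. Calculate Carr's index as 100 × (tapped density − bulk density) / tapped density, and confirm that it is around 20% or less.

Make the batch in one mixing and drying operation, label it for handling tests only, and send it to the hopper.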